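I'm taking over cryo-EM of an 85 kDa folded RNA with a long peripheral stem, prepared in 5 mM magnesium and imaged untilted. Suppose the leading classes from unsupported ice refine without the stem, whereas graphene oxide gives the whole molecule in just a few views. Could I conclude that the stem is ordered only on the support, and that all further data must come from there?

That would turn a statement about the leading classes into one about every molecule. Pooling a mixture brings out its prevalent member and can erase the others. A stemless map would thus be compatible with some complete RNA in open ice, and I'd be overstating the need for a support. Nor would it distinguish interface damage from natural disorder.

An intact minority can hide this way in protein data. For RNA it's only a suspicion, which I can test. I'll go back to all the unsupported particles, set aside the big stemless classes, and classify what's left repeatedly in 2D with more classes, without relying on 3D sorting. Detailed classes bearing the stem would refute my conclusion, and I'd merge them with the graphene oxide particles if they added directions. If no new views emerged, I'd accept the signal penalty of a 30–35° trial and see whether the map benefited.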